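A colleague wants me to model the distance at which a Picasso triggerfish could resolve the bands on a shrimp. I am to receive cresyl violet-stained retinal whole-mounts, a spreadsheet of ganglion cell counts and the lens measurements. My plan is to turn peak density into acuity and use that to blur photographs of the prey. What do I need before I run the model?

I need to see the slides. Vitreous can cling over this fish's central meridian, and remnants are the probable reason some mounts stain too faintly to count. Missing half the peak cells would shorten my resolving distance by about 30%, even with normal peripheral counts. A patchy streak alone would not settle it, since sampling or cell identification could also produce one.

I will compare streak and peak staining with the periphery, treat pale areas as missing and, if I find any, request a more thoroughly cleared retina as a first attempt. Only evenly stained retinas go into my model.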